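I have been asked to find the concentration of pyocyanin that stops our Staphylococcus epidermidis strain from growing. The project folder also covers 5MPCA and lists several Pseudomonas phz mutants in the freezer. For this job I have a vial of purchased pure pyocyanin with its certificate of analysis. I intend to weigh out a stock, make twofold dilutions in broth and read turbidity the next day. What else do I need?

My dose comes from a weighed, pure compound. I would worry if a phzS mutant were supplying 5MPCA, since in one or more P. aeruginosa strains such mutants leave almost none in overnight LB. For that job I would default to E. coli carrying phzA-G, phzM and late-frameshifted phzS, and check the filtrate by LC-MS because labs disagree. Here no culture supplies the compound, so its concentration is already known. I will run the dilutions with solvent, growth and sterility controls, and report the lowest concentration that prevents growth.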